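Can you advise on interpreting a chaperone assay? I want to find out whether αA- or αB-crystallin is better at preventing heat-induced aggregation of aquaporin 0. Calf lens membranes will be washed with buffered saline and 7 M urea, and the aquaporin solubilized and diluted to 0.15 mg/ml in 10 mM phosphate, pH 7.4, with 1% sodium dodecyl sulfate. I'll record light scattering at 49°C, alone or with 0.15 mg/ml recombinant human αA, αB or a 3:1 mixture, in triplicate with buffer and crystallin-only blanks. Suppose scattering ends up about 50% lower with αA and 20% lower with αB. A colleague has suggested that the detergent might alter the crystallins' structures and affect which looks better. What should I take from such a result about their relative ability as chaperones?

Let's put numbers on what is in the cuvette. One percent SDS is 10 mg/ml, or about 35 mM, well above its critical micelle concentration of a few millimolar in this buffer. Total protein is 0.3 mg/ml. At roughly 1.4 g of SDS bound per gram of protein, we have over twenty times the detergent needed to saturate everything.

Now we can size up your colleague's concern. The α-crystallins normally work as dynamic oligomers that capture unfolding clients on hydrophobic surfaces. For our ranking to reflect that activity, those structures and surfaces would have to survive. In this much SDS at 49°C, we expect dissociated, substantially unfolded subunits coated in negative charge. Using the same buffer throughout doesn't cancel the effect, because αA and αB differ in sequence and stability and need not respond equally. That could readily account for the whole gap between 50% and 20%, or reverse the order.

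The client is affected too. Aquaporin 0 is coated in SDS, so it may aggregate only weakly, and any aggregation will reflect how protein-detergent complexes behave. Lower scattering could mean smaller mixed complexes without any normal chaperone recognition. Our blanks tell us whether buffer or crystallin scatters alone, but not whether the crystallin still works.

We could therefore say that αA reduces scattering more than αB in 1% SDS, but not that it is the better chaperone, and the same limit applies to the 3:1 mixture. To rank them, we should solubilize the aquaporin from the outset in a mild detergent such as dodecyl maltoside, check by size exclusion that aquaporin tetramers and crystallin oligomers survive, and confirm that both crystallins still protect a soluble client in that buffer. Then we can find a temperature at which the aquaporin aggregates and titrate each crystallin alongside a non-chaperone control protein.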